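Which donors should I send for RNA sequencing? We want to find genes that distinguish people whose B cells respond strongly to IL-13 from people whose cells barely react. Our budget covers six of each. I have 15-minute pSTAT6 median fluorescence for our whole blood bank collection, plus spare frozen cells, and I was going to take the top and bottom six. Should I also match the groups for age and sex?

Your fluorescence values come from STAT6 activated through both full-length IL-13Rα1 and a truncated form whose abundance differs between people. The truncated form dampens subsequent transcription, so your "strong" group could contain weak responders, blurring the sequencing comparison. Before matching demographics, redefine the groups. Grow each donor's purified B cells for a day in medium alone and in 20 ng/mL IL-13. Subtract the medium-only percentage of live B cells expressing CD23 from the stimulated percentage, and choose your extremes on that difference. Retain pSTAT6 as an annotation. Donor evidence is limited, so confirm your picks from another vial.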